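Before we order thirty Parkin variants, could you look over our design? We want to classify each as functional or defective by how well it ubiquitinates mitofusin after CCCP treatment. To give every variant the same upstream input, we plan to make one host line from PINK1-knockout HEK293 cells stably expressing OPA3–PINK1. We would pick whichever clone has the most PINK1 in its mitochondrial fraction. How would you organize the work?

Build the host with HSP60 residues 1–27 joined to PINK1 111–581, and choose the clone by phospho-Ser65 ubiquitin after depolarization. In Flp-In T-REx HEK293 cells, the OPA3 fusion is plentiful yet phosphorylates neither ubiquitin nor Parkin detectably, even with CCCP. A host like that would make healthy Parkin variants look defective.

First, keep PINK1 complete from Ile111 onward, as fusions that begin later express well but do not activate.

Next, check your anchored construct, because findings differ between labs and some do see Parkin recruitment. Run it in your knockout cells beside wild type, kinase-inactive D384A and the HSP60 fusion, with and without 10 µM CCCP for 3 hours. Prepare mitochondria in cold buffer containing 200 mM chloroacetamide plus protease and phosphatase inhibitors, and blot for PINK1 and phospho-ubiquitin. The anchor is usable if it still signals when titrated to depolarized wild-type levels.

Expect only wild type and the HSP60 fusion to respond. Then put your thirty variants into the HSP60 clone whose phospho-ubiquitin best matches wild type.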